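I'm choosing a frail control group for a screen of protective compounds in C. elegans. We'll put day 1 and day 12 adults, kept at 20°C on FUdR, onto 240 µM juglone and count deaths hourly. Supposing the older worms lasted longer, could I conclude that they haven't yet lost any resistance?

You would be measuring loss from your earliest sample, which assumes that it marks the maximum. When a trait climbs before it falls, a late value can exceed the first and still lie far below the best. Day 1 could thus hide your older worms' decline, and you'd discard a useful control.

Worm stress resistance can follow that course. On acute juglone it can peak near day 3, with day 1 faring worse than day 12. Greater uptake by the youngest is possible but untested. Labs disagree about the early rise, so check yours. Stagger cohorts to test days 1, 3, 5, 8 and 12 together on fresh plates, with at least three biological replicates of twenty per age. Cross-check with paraquat and heat, then choose your frail group by how far it falls below the observed peak.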